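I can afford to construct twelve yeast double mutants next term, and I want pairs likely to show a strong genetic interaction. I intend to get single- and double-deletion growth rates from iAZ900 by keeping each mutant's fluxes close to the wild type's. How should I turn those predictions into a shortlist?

My ranking inherits any weakness in the growth predictions. Summing flux changes makes closeness depend on notation, since rescaling a reaction alters its weight. With linear MOMA in iFF708, even lethality can flip.

I'll first multiply a few competing reactions by 0.01, 0.1, 10 and 100, divide their bounds and reference fluxes correspondingly, and see whether growth ranges at the optimum move.

For ranking, I'll use metabolite turnover, where those factors cancel. With reversible reactions split into nonnegative fluxes, each intracellular metabolite's turnover is the sum of coefficient times flux over its producing reactions. I'll minimize the total absolute turnover change from wild type under steady state, bounds and deletions, watching for opposing fluxes that inflate production. Each pair's score will be its relative growth minus the product of the two singles' relative growth.

Even the complete turnover-based method, MiMBl, misses most known interactions in this model, so a score near zero won't rule one out. I'll build the twelve pairs whose scores stay strongest across tied optima and equally plausible references.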